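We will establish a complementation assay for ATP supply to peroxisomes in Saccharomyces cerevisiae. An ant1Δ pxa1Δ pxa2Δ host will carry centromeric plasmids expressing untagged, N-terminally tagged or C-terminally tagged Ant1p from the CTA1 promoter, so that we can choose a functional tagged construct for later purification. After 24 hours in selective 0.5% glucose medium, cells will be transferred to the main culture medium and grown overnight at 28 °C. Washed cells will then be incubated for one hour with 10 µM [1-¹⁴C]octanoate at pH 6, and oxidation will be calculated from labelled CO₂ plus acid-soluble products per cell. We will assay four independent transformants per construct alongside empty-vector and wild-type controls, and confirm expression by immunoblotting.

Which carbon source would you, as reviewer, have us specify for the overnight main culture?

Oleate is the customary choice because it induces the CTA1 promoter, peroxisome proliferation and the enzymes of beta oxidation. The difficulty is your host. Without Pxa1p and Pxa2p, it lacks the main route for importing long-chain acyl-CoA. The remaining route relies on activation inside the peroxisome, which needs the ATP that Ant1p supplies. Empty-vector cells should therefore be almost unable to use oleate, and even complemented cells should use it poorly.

Still, little growth is needed at this stage. The preculture provides the cells, oleate induces them whether or not they can degrade it, and the yeast extract and peptone in the usual medium support them overnight. They are then washed and given octanoate, which reaches the peroxisome without the Pxa proteins.

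The remaining question is whether anything made from oleate would compete with ATP for the carrier. If you were testing an acyl-CoA transporter for an additional ability to move ATP, I would take that seriously and consider a medium without fatty acids. You are comparing three versions of Ant1p, which exchanges adenine nucleotides and does not carry oleoyl-CoA, so that concern does not apply. Omitting oleate would mainly cost you expression and oxidation capacity.

Specify oleate for the overnight culture, in the customary induction medium with Tween 80, buffered at pH 6. Your planned controls and immunoblots are enough to interpret the result, and you can choose the fusion whose oxidation rate comes closest to that of untagged Ant1p.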